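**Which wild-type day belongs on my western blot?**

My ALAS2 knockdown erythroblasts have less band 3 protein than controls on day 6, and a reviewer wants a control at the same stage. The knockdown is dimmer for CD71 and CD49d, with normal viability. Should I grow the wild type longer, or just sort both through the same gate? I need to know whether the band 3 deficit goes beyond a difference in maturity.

**Best answer:** Either option could exaggerate your deficit. Heme-deficient, iron-loaded cells can lose both markers while remaining immature, so CD49d doesn't independently confirm CD71. Evidence for this is limited, so check your cells. Score blinded May-Grünwald-Giemsa cytospins by size and nuclear condensation, then see whether differentiation with 1 mM 5-aminolevulinic acid restores mature forms. If the knockdown lags, blot it against an earlier, unsorted wild-type harvest, perhaps day 4.5, that looks no more mature. If band 3 is still lower, delay alone is an unlikely explanation.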